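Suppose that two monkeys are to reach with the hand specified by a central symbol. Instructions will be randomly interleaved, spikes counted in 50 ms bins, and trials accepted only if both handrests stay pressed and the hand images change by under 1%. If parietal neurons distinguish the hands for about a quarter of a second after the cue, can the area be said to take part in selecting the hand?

Slow changes in recording quality can be dismissed, because interleaving spreads them over both instructions. The weaker link is the use of an acceptance limit as evidence that two conditions are alike. Two sets of measurements can lie wholly below a limit and still be distinguishable from each other, and any system sensitive to the measured quantity can inherit the difference.

In this case the quantity is hand motion, and the sensitive system is parietal cortex, which receives both bodily sensation and motor signals. A minute adjustment after one symbol could inflate the apparent tuning, crediting the area with a decision made elsewhere.

The conclusion is therefore premature. Even trials that satisfy a 1% criterion can hold instruction-specific movements, and limited, correlational evidence suggests that these may yield transient tuning. The investigator should store each hand's luminance and centroid position, referenced before the cue, and apply cross-validated linear discriminant analysis to each monkey's accepted trials, across cue and delay. Accuracy above that for shuffled labels marks that animal's tuning as possibly movement-related. A selection account gains support if the transient also occurs in a monkey with uninformative motion, although excluding isometric contraction would still require electromyography.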